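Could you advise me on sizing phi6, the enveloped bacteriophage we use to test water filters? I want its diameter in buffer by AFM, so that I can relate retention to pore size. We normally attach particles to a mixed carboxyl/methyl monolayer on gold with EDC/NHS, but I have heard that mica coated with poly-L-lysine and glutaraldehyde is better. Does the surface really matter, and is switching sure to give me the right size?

Yes, the surface matters. Some enveloped viruses do measure taller and attach in greater numbers on that mica than on your monolayer. For certain exosomes, the gold roughly halves the diameter calculated from volume, so that calculation is no safeguard. Yes, mica is also the right place to start. I cannot promise the same advantage for phi6, or that binding leaves its membrane and stiffness unaltered.

Cleave the mica and apply 100–200 µL of 0.01% (w/v) poly-L-lysine, 100–200 µL of 0.2% glutaraldehyde and 50–100 µL of phage in turn. Each needs 30 minutes and a rinse with PBS at pH 7.2. Keep it submerged and scan within 24 hours. Tapping mode with a 0.12 N/m cantilever is suitable.

Expect particles about two-thirds as tall as they are wide. Estimate their free diameter as (D²H)^(1/3), where H is height and D is tip-corrected width at half height, and check it against electron microscopy of the same stock. If the two agree, use the mica diameters to interpret your retention data.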